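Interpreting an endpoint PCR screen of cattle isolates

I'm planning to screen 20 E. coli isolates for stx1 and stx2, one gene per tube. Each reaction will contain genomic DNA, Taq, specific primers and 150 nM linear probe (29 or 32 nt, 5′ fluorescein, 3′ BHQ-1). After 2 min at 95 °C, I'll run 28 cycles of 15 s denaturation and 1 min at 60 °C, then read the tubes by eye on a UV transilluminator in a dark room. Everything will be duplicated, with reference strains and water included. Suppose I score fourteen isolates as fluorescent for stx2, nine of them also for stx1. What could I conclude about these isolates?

Provided the duplicates agree and the controls behave as expected, you could conclude that fourteen of the twenty isolates (70%) carry stx2 and count as Shiga toxin-producing E. coli by genotype. Nine (45%) carry both stx1 and stx2, and five (25%) carry stx2 alone. If the remaining six are dark in both reactions, they have neither gene detectable with these primers and probes.

The signal arises when Taq, extending a primer, cleaves probe bound within the amplicon and separates fluorescein from BHQ-1. Fluorescence therefore requires both amplification and a match to the probe sequence. With purified DNA from a cultured isolate, 28 cycles should be ample.

You might wonder whether a probe of 29 or 32 nucleotides holds the dye too far from its quencher, letting negative tubes glow. However, free single-stranded probe is flexible, so its ends come close enough for substantial quenching, and the residual glow is normally faint compared with that of cleaved probe. That background would also be shared by every tube containing the same probe, including the water control. It could not explain why fourteen isolates light up with the stx2 probe while six do not, or why only nine do with the stx1 probe. Scoring each tube beside its matching water and reference tubes takes care of it.

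The result describes gene carriage. It does not measure toxin production or establish serotype or the ability to cause human disease, and brightness at the endpoint is not a measure of gene copy number. For the fourteen positives, stx subtyping, eae testing and serotyping would be the useful next steps if you need to assess their public health significance.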